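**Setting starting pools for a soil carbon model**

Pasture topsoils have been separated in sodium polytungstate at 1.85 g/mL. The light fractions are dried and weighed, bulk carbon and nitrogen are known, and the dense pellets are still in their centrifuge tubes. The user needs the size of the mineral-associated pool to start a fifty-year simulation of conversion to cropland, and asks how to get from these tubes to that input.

These pellets are saturated with sodium, so rinsing them mobilises organic matter. Three washes can discard roughly a tenth of total soil carbon, leaving the model's slow pool too small from the start.

Aspirate the liquid, dry each pellet unwashed at about 50 °C to constant mass, weigh it and grind it all. Analyse the reagent powder to confirm negligible C and N, because it stays in the sample. Enter pool C = measured C concentration × pellet mass including salt / starting dry soil mass. The salt dilution cancels.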